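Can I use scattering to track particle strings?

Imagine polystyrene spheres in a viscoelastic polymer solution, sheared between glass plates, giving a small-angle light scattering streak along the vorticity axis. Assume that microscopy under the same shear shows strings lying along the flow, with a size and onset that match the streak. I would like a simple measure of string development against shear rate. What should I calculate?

**Best answer:** Integrate the streak's intensity over a fixed band of scattering vectors, and divide by the intensity in equally wide sectors along the flow. Use dark-subtracted images taken at constant settings. A streak with no independent support could come from the cell itself, which is the reason for imaging empty plates through a full turn. Your microscopy, however, shows the strings directly, with matching size and onset. Keep the streak unmasked, and plot that ratio against shear rate as your measure of string development.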